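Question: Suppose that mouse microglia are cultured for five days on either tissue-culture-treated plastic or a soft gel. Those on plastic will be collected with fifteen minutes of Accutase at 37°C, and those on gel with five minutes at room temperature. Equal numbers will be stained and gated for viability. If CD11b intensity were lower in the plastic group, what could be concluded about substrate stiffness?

Model answer: The groups undergo release treatments of different severity before an exposed component is measured. Procedures that take a sample apart often remove more than intended, so the more harshly treated sample appears to have had less. When EDTA is used to separate ribosomal subunits, for example, it also releases some of their proteins, which then appear unassociated.

Here detachment is the separating step, and CD11b the component that might be lost. Any such loss would probably be greater in the plastic group, imitating suppression by a stiff surface. Nothing about stiffness could yet be concluded.

The specific ground for doubt is that warm, prolonged Accutase lowers CD11b staining on mouse GM-CSF marrow macrophages, probably by proteolysis, whereas ten minutes at room temperature preserves it. Whether microglia behave alike needs checking. Give both groups the same room-temperature digestion, lasting no more than ten minutes, and collect into cold medium with 10% serum. Gently scrape and pool any cells still attached instead of warming them. For each substrate, compare live-cell intensity with cells scraped after 15 minutes in EDTA on ice. The ratio should be near one if digestion spares the marker. If it is reproducibly lower, shorten the digestion or use EDTA.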